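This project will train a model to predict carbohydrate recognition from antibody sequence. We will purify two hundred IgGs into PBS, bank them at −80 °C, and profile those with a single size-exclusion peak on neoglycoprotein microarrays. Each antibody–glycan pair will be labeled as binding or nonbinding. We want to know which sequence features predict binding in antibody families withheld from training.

Banking in PBS alone puts the training labels at risk. Freezing can produce false but selective binding despite a single size-exclusion peak, so the model could learn susceptibility to damage.

Before freezing single-use aliquots, we will therefore add one volume of 10% BSA to nine of antibody, giving 1%. Trehalose at 0.2 M is the alternative. Sample acceptance will rest on the array, where fresh and deliberately freeze–thawed portions of a protein-specific control will reveal artifact-prone spots. Antibodies binding only those spots will stay out of training until retested from fresh material.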